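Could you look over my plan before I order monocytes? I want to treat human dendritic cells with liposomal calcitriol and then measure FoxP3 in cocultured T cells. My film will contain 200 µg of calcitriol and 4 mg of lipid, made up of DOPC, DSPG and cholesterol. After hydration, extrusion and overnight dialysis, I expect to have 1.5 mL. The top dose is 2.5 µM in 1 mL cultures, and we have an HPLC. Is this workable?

The usual approach is to dry a lipophilic drug with the lipids and rely on the bilayer to hold it. Its weakness is that some bilayers hold very little. Cholesterol-containing liposomes based on saturated DSPC keep only about 2% of their calcitriol through extrusion and dialysis, with either charge. Your main phospholipid, however, is unsaturated DOPC, which keeps roughly 60%. Go ahead with your recipe.

1. Estimate the stock concentration in µM as 2.4 × input in µg × fraction retained / final volume in mL. For you, that is 2.4 × 200 × 0.6 / 1.5, or about 190 µM.

2. Check the top dose. Reaching 2.5 µM in 1 mL takes about 13 µL of stock and brings along about 35 µg of lipid if all the lipid is recovered. The volume is small, and your routine viability stain will show whether the cells tolerate the lipid.

3. Hydrate the film and save an aliquot. Extrude, dialyze overnight and save another, recording the volume at both points. Measure size, polydispersity and zeta potential to check particle quality.

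4. Assay calcitriol and lipid in both aliquots by reversed-phase HPLC. Percent loading is 100 × calcitriol concentration after dialysis / concentration before extrusion, corrected for any volume change. Lipid recovery will tell you how much of any loss comes from lost vesicles.

5. Calculate the actual dosing volumes from each batch's assay. The 60% estimate has a narrow evidence base and may shift with your cholesterol content or dialysis conditions.

6. Treat the cells, including empty liposomes at matching lipid doses and free calcitriol at matching drug doses, and run the coculture as planned.

7. Keep the remainder at 4 °C and reassay it before reuse, since stable size does not establish stable drug content.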